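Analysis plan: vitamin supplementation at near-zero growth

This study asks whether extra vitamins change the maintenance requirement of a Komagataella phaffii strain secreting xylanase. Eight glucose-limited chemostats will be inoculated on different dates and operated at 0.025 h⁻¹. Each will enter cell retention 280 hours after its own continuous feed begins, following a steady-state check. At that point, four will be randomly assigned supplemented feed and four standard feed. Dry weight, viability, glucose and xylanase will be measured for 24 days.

All eight runs will enter one comparison. Separate analyses would be needed if some cultures spent longer in the slow chemostat, because that history can raise subsequent maintenance and reduce viability despite an apparent steady state. Here the switch is timed from each vessel's own feed start, giving seven volume changes in every case. No adjustment for duration or additional duration arm is needed.

Maintenance, mS, will be estimated from each vessel's biomass accumulation using qS = μ/YXS + mS + qP/YPS. Glucose uptake, qS, and xylanase production, qP, will be expressed per viable biomass. Growth rate, μ, will account for cells that die and remain in the vessel. The maximum biomass and product yields, YXS and YPS, will be those established for this strain.

Routine quality checks will cover feed concentration, filter integrity and agreement of the controls with slow-chemostat predictions. The primary result will be the difference in mean mS between feeds, with a 95% Welch confidence interval and the vessel as the experimental unit. A clear difference will be attributed to supplementation.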